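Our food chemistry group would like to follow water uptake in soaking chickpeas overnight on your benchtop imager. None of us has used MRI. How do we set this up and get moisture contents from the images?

Image the chickpeas as they soak, and calibrate against weighed samples, because brightness alone is not moisture content.

1. Secure a few seeds in plastic mesh in excess water, allowing room to double in volume.
2. Start with a multi-echo spin echo sequence, using the shortest echo time, a 3 second repetition time, 0.3 mm pixels and 1 mm slices. Repeat every 20 minutes.
3. Soak a parallel batch at the bore temperature. At six to eight times, blot, weigh and dry samples at 105 °C to constant weight.
4. Extrapolate the seed signal to zero echo time and calibrate it against those moisture contents.

Do a daytime pilot with us first, including a sealed reference tube to track drift. Tightly bound water is nearly invisible, so rely on weighing for the earliest stages.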